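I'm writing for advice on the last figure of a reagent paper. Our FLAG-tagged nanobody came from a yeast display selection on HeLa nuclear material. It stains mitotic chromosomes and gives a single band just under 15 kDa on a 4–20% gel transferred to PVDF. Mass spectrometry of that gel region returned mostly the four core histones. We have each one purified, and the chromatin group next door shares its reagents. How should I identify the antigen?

Test the natural histone pairs on the same blot as the individual proteins. Your band could contain an epitope that exists only when two histones meet. They overlap in the gel and apparently can refold together once SDS washes out. A panel of single proteins would miss this and send you looking for a modification that isn't involved.

1. Ask next door for H2A–H2B dimers, H3–H4 tetramers and nucleosomes. Equimolar mixtures will do for the gel. Begin with 0.5–1 µg of each histone, holding its amount constant across lanes, and adjust to resemble the histone staining in your positive extract.

2. Fill a 15-well gel with marker (1), extract (2), H2A (3), H3 (4), H2B (5), H4 (6), H2A–H2B (8), H3–H4 (9), all four (10), marker (13), extract (14) and all four (15). Put sample buffer elsewhere. This arrangement keeps single partners from leaking into each other.

3. Stay with your gradient gel and PVDF transfer, because improved resolution could remove the overlap. Stain with Ponceau and split the membrane down lane 13. Use nanobody on lanes 1–12, and only anti-FLAG detection on the rest.

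4. Read each mixture against its ingredients. Any histone that reacts alone is enough for binding. A pair that reacts when neither member does points to partner dependence. Signal confined to the four-histone mixture calls for leaving out one at a time.

5. Confirm a pair by overlay. Blot each member separately, soak replicate strips in the other member or buffer, wash, and probe. Signal should require the added partner.

6. Coat ELISA wells with single histones, dimers, tetramers and nucleosomes, titrating down from about 10 µg/mL. Include an unrelated nanobody, and show with conventional antibodies that negative subunits are present.

Turn to modifications, variants or other proteins if assembled complexes are negative too. The precedent is a single nanobody, so let these controls decide. If yours needs a pair, call it partner-dependent, since it could contact both chains or just one folded by the other.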